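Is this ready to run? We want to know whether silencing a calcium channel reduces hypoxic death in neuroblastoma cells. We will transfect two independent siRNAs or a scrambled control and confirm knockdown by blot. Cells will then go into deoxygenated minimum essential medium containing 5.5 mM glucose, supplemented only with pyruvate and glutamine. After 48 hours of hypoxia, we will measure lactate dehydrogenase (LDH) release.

One step needs changing. At the moment you impose the stress, you also move the cells into conditions that ask less of them. Losing part of an energy supply is dangerous only if consumption stays above what remains, so those two changes can cancel.

Your exposure medium has no serum. Serum stimulates protein synthesis, one of the cell's largest ATP costs, and without it glycolysis is probably enough to get by. The scrambled controls could release almost no extra LDH, the knockdowns could do no better, and you would dismiss a channel that might matter.

Leaving serum out can remove most of the hypoxic death in neuroblastoma cells that still have glucose. Add 10% fetal calf serum to the exposure medium, hold it under 95% N₂/5% CO₂ for about 15 hours, and apply it just before hypoxia. Let the cells recover from transfection in complete medium too. Subtract blanks of the same medium, and use separate Triton-lysed maxima for each condition. Wells with 5 µg/mL cycloheximide should show that rescue is detectable.

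The evidence is from one line, and isn't consistent across labs, as some glioma and lung cancer cells suffer more in low serum. So first take scrambled-control cells through 24, 48 and 72 hours of hypoxia or air, with and without serum, and adopt a condition that damages them clearly without killing them all.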